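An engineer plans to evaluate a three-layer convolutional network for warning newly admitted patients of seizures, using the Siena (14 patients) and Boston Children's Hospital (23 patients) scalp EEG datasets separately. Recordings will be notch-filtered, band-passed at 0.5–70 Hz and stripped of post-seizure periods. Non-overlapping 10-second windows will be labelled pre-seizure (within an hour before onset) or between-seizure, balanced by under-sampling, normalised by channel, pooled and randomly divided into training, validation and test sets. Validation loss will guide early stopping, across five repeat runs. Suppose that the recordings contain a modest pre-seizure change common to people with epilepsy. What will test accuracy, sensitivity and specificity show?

A newly admitted patient will have contributed no training data, but randomly dividing pooled windows puts every patient in both training and test sets. This matters if individual recordings carry clues to the label, and here they do. Each pre-seizure hour supplies up to 360 windows sharing background rhythms, sleep state and electrode artefacts. The network can label a test window by recognising its training neighbours, which is easier than learning a modest common change. Filtering and channel normalisation leave much of that signature intact. Early stopping and repeat runs cannot expose the problem, because they share the same leakage.

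The engineer should hold out whole patients for testing, use other patients for validation, and report seizures anticipated and false alarms per hour on continuous recordings.

As planned, accuracy, sensitivity and specificity will probably all be high in both datasets, plausibly above 90%, and consistent across runs. They will substantially overstate performance in new patients, which may be only modestly above chance.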